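In a luciferase screen for protein interactions, even two proteins that never bind give off some light. To allow for abundance, each pair's signal is often divided by the product of the proteins' individual control signals. Background can climb more slowly than that product, however, so abundant true partners sink in the ranking. Measuring presumed non-binding pairs reveals the proper baseline.

Any correction assumes something about how its reference behaves, and testing that assumption takes samples that lack the effect.

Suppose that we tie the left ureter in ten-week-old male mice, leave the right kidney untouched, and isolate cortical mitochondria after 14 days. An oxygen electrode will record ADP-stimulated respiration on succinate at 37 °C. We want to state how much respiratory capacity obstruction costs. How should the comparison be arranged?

A loss must be measured from some baseline, and the handiest one lies inside the treated animal. If a baseline falls with treatment, that much of the effect vanishes. The right kidney, like the screen's control signals, offers a correction that can remove real signal, although here the reference itself is harmed. It filters more and shares the injured animal's blood, and limited evidence puts its succinate respiration at about half of normal. Similar readings could therefore mean two impaired kidneys.

No fitted line can recover normal respiration from these mice alone. The counterpart of the non-binding pairs is a group of sham-operated mice, also collected on day 14. Process sham, contralateral and obstructed kidneys together at equal protein concentration, testing both succinate plus rotenone and pyruvate plus malate. Estimate all three contrasts with confidence intervals, pairing kidneys from the same mouse, and report obstructed against sham as the cost of obstruction.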